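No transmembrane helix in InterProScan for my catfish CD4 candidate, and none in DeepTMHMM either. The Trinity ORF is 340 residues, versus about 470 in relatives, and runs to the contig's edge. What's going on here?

Your transcript is almost certainly incomplete at the 3' end. CD4 has a single transmembrane helix near its C terminus, followed by a short cytoplasmic tail, so losing the last 130 or so residues would remove both. The predictors are probably right about the sequence you gave them.

Confirm that the ORF lacks a stop codon (TransDecoder would call it 3prime_partial, or internal if the start is also missing), then align it to channel catfish CD4. It should match through the immunoglobulin domains and simply break off. Compare it with both CD4-1 and the shorter CD4-2, and with LAG-3, a related protein that can turn up in CD4 searches.

To recover the rest, I would work in this order:

- Search the unfiltered Trinity assembly with tblastn, using the last 150 residues of the closest relative, with low-complexity filtering off. The missing end may be in another isoform or a separate contig.
- Align the relative's protein to a genome from your species, if available, with miniprot to locate the remaining exons.
- Map your reads back and look for overhanging reads and mates at the contig's end. If coverage dwindles there, reassemble with pooled libraries, especially thymus, spleen or head kidney.
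- Fall back on 3' RACE, with nested forward primers about 100 to 300 bases from the break. Expect roughly 400 more coding bases plus the UTR. Confirm any joined sequence by RT-PCR and Sanger sequencing.

A secreted splice form is only worth pursuing if the extended transcript has a well-supported stop codon before any helix.

Once you have the full ORF, rerun DeepTMHMM. You should see a signal peptide, a long extracellular region and one helix. Look also for the conserved pair of Lck-binding cysteines in the tail, which is good supporting evidence for CD4.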